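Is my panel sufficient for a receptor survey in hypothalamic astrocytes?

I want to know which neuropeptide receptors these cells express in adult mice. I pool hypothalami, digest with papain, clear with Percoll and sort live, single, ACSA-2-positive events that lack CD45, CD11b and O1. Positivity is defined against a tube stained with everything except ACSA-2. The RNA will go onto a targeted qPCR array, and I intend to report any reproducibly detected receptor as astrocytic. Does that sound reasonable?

The antibodies are fine, but narrow your collection to ACSA-2-high events. A simple positive gate admits an intermediate population that brings neuronal and endothelial transcripts, so a receptor could be reproducibly detected without coming from astrocytes. Poor neuronal survival does not settle this, because RNA-bearing fragments can pass viability and singlet gates, and none of your exclusions targets them.

Leave those gates in place and outline the bright and intermediate populations separately. Overlay them on forward versus side scatter, using the difference in their profiles to position the cutoff. Next, test bright-only, bright-plus-intermediate and unsorted material by qPCR for Aqp4, Snap25, Syt1, Pecam1 and Tie1. Raise the cutoff until the neuronal and endothelial markers are strongly depleted while Aqp4 stays enriched. Then use that rule for every pool, and keep these markers on your array.

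This advice rests on limited whole-brain evidence, so the pilot is necessary for hypothalamus. Some real astrocytes may stain dimly and be excluded, so describe your results as applying to the bright population.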